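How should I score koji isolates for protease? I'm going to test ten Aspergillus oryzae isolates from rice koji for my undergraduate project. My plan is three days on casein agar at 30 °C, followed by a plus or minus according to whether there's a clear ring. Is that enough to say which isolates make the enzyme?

**Best answer:** Some of your minuses could be producers. A. oryzae grows over its halo at 30 °C, so although an obvious ring earns a plus, its absence settles nothing.

I'd change both the medium and the timing. Use Czapek-Dox agar with the sodium nitrate replaced by 1% skim milk, which can reveal weak producers that leave casein without a halo. Spot 1,000 conidia per isolate and include a known producer. After 3 days at 30 °C, draw around each colony on the dish, then refrigerate the whole set at 4 °C for 7 days. Read the plates as they are, noting colony and clearing diameters.

Chilling probably halts the fungus while its enzyme carries on digesting, but that account hasn't been verified. Nor is it settled that this schedule beats an earlier look or a shorter hold. It is simply a practical way to get halos you can read.

Weak isolates can still come out blank, so assay the culture supernatant before giving any isolate a minus that matters to your conclusions.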